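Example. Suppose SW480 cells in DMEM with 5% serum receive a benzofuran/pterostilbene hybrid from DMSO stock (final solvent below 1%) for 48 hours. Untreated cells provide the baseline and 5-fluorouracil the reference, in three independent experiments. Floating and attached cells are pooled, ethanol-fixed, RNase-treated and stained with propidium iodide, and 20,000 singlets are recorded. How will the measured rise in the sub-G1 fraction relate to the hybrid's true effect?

Picture one of your SW480 cells from the moment of dosing. DMSO crosses its membrane within minutes and stays for 48 hours alongside the hybrid, while a baseline cell meets neither. Any solvent injury would therefore be credited to the compound. However, appreciable DNA fragmentation in a robust carcinoma line generally takes a few percent DMSO. Below 1%, even in 5% serum, the cell may grow slightly more slowly but is unlikely to die. I would roughly expect zero to two percentage points of extra sub-G1, which matters only if your rise is that small. A matched solvent well would settle such a marginal case.

If the hybrid triggers apoptosis, the cell rounds up, cleaves its DNA and detaches. Because you pool floating and attached cells, it is still collected. The minutes spent in harvesting are too short for a healthy neighbour to fragment its DNA, and ethanol then stops the process. Small fragments leak out during washing, RNase removes competing RNA signal, and the apoptotic cell appears below G1 as intended.

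The count is not exactly one event per death. A cell that has only just committed to apoptosis, or is dying from G2, may remain above the gate, while one that has broken apart may contribute several events. With small debris excluded, these effects alter the precise percentage but are unlikely to create or erase a clear increase.

Your measured rise should therefore track the hybrid's real effect in direction and approximate size, with little contribution from DMSO. Report it as the increase in cells with fragmented DNA at 48 hours, consistent with apoptosis, alongside the 5-fluorouracil value. It is a snapshot of that stage of death, so it need not equal the total loss of viability or growth.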